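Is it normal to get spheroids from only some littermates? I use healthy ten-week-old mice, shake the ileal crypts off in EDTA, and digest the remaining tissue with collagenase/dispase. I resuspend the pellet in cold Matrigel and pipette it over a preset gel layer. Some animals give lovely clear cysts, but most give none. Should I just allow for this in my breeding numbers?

Best answer: Those failures are probably avoidable. Despite your bottom layer, the cells are suspended in gel and never get to attach first. Resuspend the washed pellet in liquid EGF/Noggin/R-spondin medium, spread it over set Matrigel and leave it for one hour at 37°C. Gently remove the liquid, and only then cover with more gel. Expect most or all mice to yield, versus roughly a third with direct embedding. The evidence comes from one lab, so try both ways on a split digest before you breed extra animals.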